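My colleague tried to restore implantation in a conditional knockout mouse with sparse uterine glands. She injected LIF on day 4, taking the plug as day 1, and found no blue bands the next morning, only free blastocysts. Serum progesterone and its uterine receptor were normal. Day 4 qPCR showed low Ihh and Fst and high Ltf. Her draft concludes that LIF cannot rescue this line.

That conclusion is premature. Her markers show a blunted progesterone response, which can postpone receptivity despite normal hormone levels. LIF may have arrived before the uterus could respond.

She should repeat the markers on day 5. If they now resemble day 4 controls, she should inject 50 µg LIF intraperitoneally at 09:00 on day 5, then check blue bands and COX2 on day 6. Vehicle-treated mutants collected alongside will reveal unaided implantation. This timing comes from a single line, and if her markers never recover, waiting is unlikely to help.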